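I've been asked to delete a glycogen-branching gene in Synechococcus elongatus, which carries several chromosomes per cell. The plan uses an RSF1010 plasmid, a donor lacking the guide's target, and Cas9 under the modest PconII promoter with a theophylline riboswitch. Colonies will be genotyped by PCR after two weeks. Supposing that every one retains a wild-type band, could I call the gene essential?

Recutting of the repaired locus is the obvious worry, but the donor removes the target.

What bothers me is that a sparingly expressed enzyme has to finish a job on multiple copies. Turning expression down protects cells before induction, but it can also lower the ceiling afterwards, so some copies probably escape.

Here, uncut chromosomes would give the very band that I'd be reading as essentiality, and I could mislabel a dispensable gene. PconII designs reportedly edit poorly in polyploid Synechocystis, though the evidence is thin. For Synechococcus it's only a suspicion, but enough to block that conclusion.

I need ample induced Cas9 as well as low leak. I'll build what works in Synechocystis: strong Ptrc, its 5′ UTR, the constant region, then tight riboswitch B. Switch C is no substitute, being weak yet leaky. I'll compare both backbones at a known dispensable locus, with and without theophylline, starting at 0.25 mM and including a control lacking Cas9 expression. A usable one should give plentiful transformants, heavy induced killing and fully edited survivors. For curing I'll add PnrsB driving LVA-tagged MazF, checking that this host responds to nickel. Then I'll retry my gene with the backbone that passes.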